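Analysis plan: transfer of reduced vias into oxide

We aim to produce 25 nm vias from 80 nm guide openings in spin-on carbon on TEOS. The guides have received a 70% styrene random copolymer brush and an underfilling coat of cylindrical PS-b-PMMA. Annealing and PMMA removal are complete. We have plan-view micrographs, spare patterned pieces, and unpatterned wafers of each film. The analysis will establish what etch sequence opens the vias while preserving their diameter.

Determine the wetting of the brushed floor separately from that of the brushed walls. Brush composition cannot settle this, because a treatment that turns carbon PS-wetting can leave TEOS preferring PMMA.

1. Cut blanket carbon and TEOS coupons. Graft half of each set exactly as the guides were grafted, and leave the rest bare.

2. Apply lamellar PS-b-PMMA at 1.25 L0, where L0 is its period, anneal, and examine by optical microscopy. Symmetric wetting favors thicknesses of nL0, and asymmetric wetting favors (n + 1/2)L0, for integer n. With PS on top, score islands as PS-wetting and holes as PMMA-wetting. Check the assignment against bare oxide, which prefers PMMA, because the top surface approaches neutrality in hot anneals.

3. Interpret the two materials together. If the walls favor PS and the floor favors PMMA, predict a PS plug tens of nanometers thick. Such a floor collects its own PMMA layer, whose attached PS blocks separate it from the cylinder. Acetic acid cannot remove that PS. Shifting the floor toward neutral or PS wetting is worth trying, although only simulation supports it. If the walls favor PMMA, this prediction is untested.

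4. Measure all polymer beneath the developed holes by cross-sectional TEM. An open appearance in plan view will not count as evidence of clearance. Repeat the measurement whenever guide geometry, fill level or grafting changes.

5. Calculate the directional oxygen etch time as measured residue thickness divided by in-hole etch rate, plus overetch. An allowance for the brush alone could be roughly tenfold short. Confirm that the remaining mask can withstand the oxide etch, then run oxygen followed by CHF3.

6. Strip the mask, count the open vias, and compare their diameters in the oxide with the 25 nm target. A thick plug alone will not disqualify the process, since transfer can preserve the diameter once the plug is cleared.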